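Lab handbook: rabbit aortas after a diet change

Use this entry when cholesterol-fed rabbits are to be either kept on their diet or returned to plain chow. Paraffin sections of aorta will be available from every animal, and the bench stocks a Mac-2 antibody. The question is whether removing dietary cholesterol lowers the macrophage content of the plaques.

Staining only for Mac-2 is customary, but it misses many cells bearing the rabbit macrophage marker RAM11. It misses fewer after cholesterol withdrawal, which could conceal a decline.

1. Co-stain RAM11, Mac-2 and nuclei, with matched IgG controls to reveal background.
2. Count whole plaque cross sections to avoid selective sampling.
3. Compare RAM11 content and the Mac-2-positive fraction of RAM11 cells separately, since either can change.

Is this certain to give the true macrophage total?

No. It captures cells that Mac-2 misses, but staining cannot prove their origin. Use both markers and report each by name.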